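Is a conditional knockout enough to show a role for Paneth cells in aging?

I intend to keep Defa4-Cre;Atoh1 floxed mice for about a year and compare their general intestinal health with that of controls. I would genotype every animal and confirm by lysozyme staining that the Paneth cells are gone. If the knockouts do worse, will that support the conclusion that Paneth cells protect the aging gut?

It will not support that conclusion as it stands. This cross removes Paneth cells long term, but as the mice get older the loss extends to all secretory cells in the small intestine. Goblet, enteroendocrine and tuft cells need Atoh1 too, and you should plan on their depletion from about five months. Secretory specification in the colon stays intact. Your lysozyme stain would look the same whether one lineage or four had disappeared.

Here is how to find out what you can claim.

1. Age Cre-negative littermates alongside the knockouts. If there is a disease allele in the background, match it, since TNF-driven ileitis, for example, depletes Paneth cells by itself.
2. Collect small intestine and colon from both groups at the age when you measure the outcome.
3. Stain both regions with Alcian blue/PAS and for lysozyme, and count goblet and Paneth cells.
4. Compare the patterns. Goblet cell loss confined to the knockout small intestine means that the phenotype has broadened. Equal loss in the controls points to inflammation, age itself or a failed stain.
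5. If goblet numbers are normal, count enteroendocrine and tuft cells as well, for instance with chromogranin A and DCLK1. Both must be normal before you call the loss selective.
6. Corroborate a Paneth-specific finding with another ablation method, such as a Defa4-Cre-activated diphtheria toxin A allele. That model shares your driver, so give it the same checks.

An earlier endpoint improves your chances of selective loss, though young mice need checking too. The year-old animals remain useful for separating small intestinal from colonic secretory functions.

Let the endpoint counts choose your conclusion. If the other lineages are intact, credit the Paneth cells. If they are depleted, write that loss of small intestinal secretory cells worsens intestinal health in aged mice.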